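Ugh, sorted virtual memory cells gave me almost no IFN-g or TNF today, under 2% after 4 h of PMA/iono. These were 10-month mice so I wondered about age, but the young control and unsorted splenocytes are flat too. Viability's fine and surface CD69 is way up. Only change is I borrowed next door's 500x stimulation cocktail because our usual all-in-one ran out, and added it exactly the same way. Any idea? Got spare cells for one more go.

My bet is that the borrowed cocktail has no protein transport inhibitor. The 500x cocktails come with and without brefeldin A and monensin, so your cells probably made the cytokines and secreted them. High surface CD69 fits, since it shows the stimulation worked and brefeldin would largely keep it off the surface. Check the label to confirm.

For the repeat, I would do this:

1. Use unstimulated spare cells, kept cold in complete medium until you're ready, and run them as soon as you can.
2. Add the cocktail at 1x plus brefeldin A at 5 micrograms/ml (or 1x commercial stock) for 4 hours at 37 degrees C. Monensin at 2 micromolar will do, but traps TNF less well.
3. Include a brefeldin-only well and stimulated unsorted splenocytes, whose CD44hi CD8s should be clearly positive.
4. Stain for viability and surface markers, fix, then stain cytokines and wash in permeabilization buffer.

Do the intracellular stain on the splenocytes first, holding the fixed sorted cells in the fridge. If that control is still flat, or the borrowed vial did contain inhibitors, try fresh permeabilization buffer and proven antibodies before committing the sorted cells.

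If you still have today's supernatants, keep them, as an IFN-g ELISA could confirm the explanation and salvage a readout.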